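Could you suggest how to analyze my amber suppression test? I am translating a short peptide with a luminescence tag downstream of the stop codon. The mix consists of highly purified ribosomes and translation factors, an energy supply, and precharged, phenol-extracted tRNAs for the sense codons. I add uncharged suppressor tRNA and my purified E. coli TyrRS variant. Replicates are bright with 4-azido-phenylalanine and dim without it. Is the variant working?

Yes, your comparison supports that conclusion. An azide-dependent signal becomes ambiguous when other synthetases are available to charge the suppressor, as apparently happens in tobacco BY-2 lysate. Your sense tRNAs arrive already charged and stripped of protein, and the remaining machinery is purified, so your variant is the only synthetase in the mix.

Proceed with the standard analysis. Subtract background luminescence, average the replicates, and report the difference between reactions with and without the analogue, along with its uncertainty. You can attribute a reproducible increase to your variant.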